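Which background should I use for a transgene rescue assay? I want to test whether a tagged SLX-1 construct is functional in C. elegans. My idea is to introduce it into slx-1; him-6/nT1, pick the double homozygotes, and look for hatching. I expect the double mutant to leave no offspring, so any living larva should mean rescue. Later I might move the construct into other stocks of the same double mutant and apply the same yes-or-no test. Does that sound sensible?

Living larvae are not proof of rescue in this genotype. It gives no viable progeny when derived from an nT1 stock, but about 15–20% of its eggs hatch when it comes from an hT2 stock, enough to keep it growing. The extra death may come from nT1 itself or from differences in genetic background. Your zero baseline would hold only for that stock, and more control eggs from it would never reveal this. After crossing the construct into another stock, you could mistake ordinary survivors for rescued animals.

Outcross each mutation at least four times, keep him-6 homozygous, and put slx-1 over GFP-marked hT2. Pick non-green daughters of green mothers and score their eggs, since viability fluctuates in later generations. Make sure you can distinguish your tag from the balancer's GFP. Confirm the baseline survival by propagating the doubles for several generations and repeating with a second him-6 allele.

Use that hT2 background for animals both with and without the construct, and define rescue as hatching clearly above the matched control.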